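An almost product-free cell pellet might suggest that an engineered pathway has failed. Yet fluoride-fed bacteria making a fluorinated sugar phosphate leave most of it in the medium, possibly because their membranes leak. The evidence of success gets poured away.

A seawater filter can deceive too. Many of the smallest microbes slip through its pores, so the community caught on it is skewed towards larger cells. Each method relies on an assumption about where the target ends up, though the escape routes differ.

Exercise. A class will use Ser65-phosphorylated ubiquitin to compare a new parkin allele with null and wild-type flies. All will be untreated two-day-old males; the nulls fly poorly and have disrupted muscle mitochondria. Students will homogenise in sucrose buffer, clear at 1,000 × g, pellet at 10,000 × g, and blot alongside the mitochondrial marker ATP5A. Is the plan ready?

Solution. The plan assumes that damaged mitochondria travel with healthy ones. The final pellet is our filter, and the discarded fractions are our medium. The marked organelles probably leave as heavy debris or light fragments, so even nulls will resemble wild types, and a severe allele could be classed as harmless. ATP5A gives no warning, because those organelles are depleted of it.

The class should instead blot whole-animal detergent lysates. Saving just one extra fraction is unreliable, since the route of loss is unknown. Bead-beat 15 flies in 180 µL of cold RIPA buffer containing protease and phosphatase inhibitors, allow ten minutes on ice, and only then clear twice at 21,000 × g. Load 30 µg and compare genotypes relative to total protein.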